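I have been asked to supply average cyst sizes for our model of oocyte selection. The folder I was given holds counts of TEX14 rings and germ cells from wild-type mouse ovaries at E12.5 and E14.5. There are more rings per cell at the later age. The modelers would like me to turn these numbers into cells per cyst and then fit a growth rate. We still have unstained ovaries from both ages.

Before I fit anything, I need to ask what makes a ring visible. TEX14 builds up on bridges that already exist. I should expect it on roughly half of RacGAP-positive bridges at E12.5 and about 90% at E14.5. That alone would nearly double the count, and the model would absorb the change as cyst growth.

So I need the spare ovaries. I'll co-stain RacGAP, TEX14 and a germ-cell marker, adding a membrane marker if I can. Bridges are only about 1 µm wide, so my z-steps must be 0.5 µm or less.

I'll make the first pass with TEX14 hidden, counting each RacGAP ring, or bar in side view, that joins two germ cells. I must follow each through the stack, because ordinary midbodies and remnants carry RacGAP too. That gives B. Germ cells in the same volume give N.

On the second pass I'll score TEX14 as absent, partial or complete. Partial and complete together give T. Keeping only double-positive rings would just recreate the original undercount. Nearly every TEX14 bridge should carry RacGAP, and if not, I'll check the stain.

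For each ovary I'll report B/N as abundance, 2B/N as connections per cell and T/B as the maturing or mature fraction. The old spreadsheet holds T/N, which equals (B/N) × (T/B). Could I just divide it by the expected fractions? No, they rest on limited evidence and may shift with antibodies and staging. I need my own at each age.

Even then I won't have cyst sizes. Staining cannot prove that each RacGAP-only ring is open or will persist, and cysts fragment as well as grow. I'll request sparse lineage labeling for that input. Meanwhile, I'll label the existing column "TEX14-positive bridges" and tell the modelers that it cannot support a growth rate.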